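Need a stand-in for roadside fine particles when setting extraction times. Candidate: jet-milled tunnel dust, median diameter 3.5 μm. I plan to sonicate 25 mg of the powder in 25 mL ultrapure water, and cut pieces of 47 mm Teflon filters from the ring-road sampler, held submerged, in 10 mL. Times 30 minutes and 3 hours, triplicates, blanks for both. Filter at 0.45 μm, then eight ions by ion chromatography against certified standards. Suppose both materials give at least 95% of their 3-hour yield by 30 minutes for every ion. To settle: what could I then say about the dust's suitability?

Let's imagine we adopt the dust and later find that real filters are under-extracted, despite clean blanks and good standards. Where could we have gone wrong?

One candidate is the format. Loose powder meets water on all sides, while a deposit on Teflon wets less easily, so the dust could make extraction look too quick. But we tested real filters too, held submerged, and they also gained at most about 5% after 30 minutes. Any format effect on rate has largely played out by then.

The other is a plateau that falls short of complete extraction. At 1 g/L, calcium from carbonate in the dust could level off through saturation, and an unwetted patch of filter could stay dry throughout. Saturation is plausible, but it affects the calcium yield we assign to the dust, without lengthening the time the filters need. Substantial dry patches seem unlikely with prolonged sonication, and gradual wetting would have raised the three-hour yield.

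So we could say the dust is a suitable stand-in for confirming a 30-minute extraction of these eight ions under these conditions, since both materials reach their practical plateau by then. We couldn't claim matching composition or matching rates at shorter times, so going below 30 minutes would need earlier time points for both.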